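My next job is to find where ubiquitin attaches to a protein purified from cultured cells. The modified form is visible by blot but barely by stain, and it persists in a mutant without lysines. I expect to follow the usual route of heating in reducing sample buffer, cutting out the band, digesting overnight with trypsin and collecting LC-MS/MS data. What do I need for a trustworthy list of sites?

A site appears in these data when trypsin leaves ubiquitin's last two glycines on a residue, adding 114.0429 Da, and that bond lasts until measurement. On abundant charged E2, cysteine thioesters and serine esters both survive boiling and in-gel digestion well enough to be identified. But thiols cleave thioesters, and serine conjugates lose ubiquitin when heated or left overnight at pH 8 and 37 °C. I have little to spare.

I will therefore denature in SDS at room temperature, replace thiols with TCEP, and skip iodoacetamide, whose double adduct imitates diglycine. Charged UbcH5c and its C85S mutant will travel alongside as thioester and ester standards. My search will cover lysine, cysteine, serine and threonine, and the wild-type standard will count only if fragments put the mass on cysteine.

Failed standards will send me back to the preparation. Good standards with a blank substrate would leave lability open. In that case I will try Arg-C Ultra and Lys-C for three hours at pH 5 and 37 °C, beside the trypsin digest, to see whether a site emerges.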